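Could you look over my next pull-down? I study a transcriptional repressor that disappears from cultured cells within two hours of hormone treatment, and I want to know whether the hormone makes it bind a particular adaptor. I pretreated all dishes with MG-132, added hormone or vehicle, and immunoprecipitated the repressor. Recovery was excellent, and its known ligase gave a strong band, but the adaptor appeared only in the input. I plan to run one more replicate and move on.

Make that replicate a side-by-side test with and without MG-132. Proteasome inhibition can weaken a real interaction even as it improves recovery of the bait and another partner, so your strong ligase band cannot validate the missing adaptor.

First run a hormone time course without the drug, blotting the precipitates for repressor, ligase and adaptor. Choose an early time when partners are bound and enough repressor remains. If it is faint, use more cells.

At that time, compare vehicle, hormone, MG-132, and hormone plus MG-132. If you can manage only two conditions, keep the first two. Lyse cold in mild detergent with protease inhibitors, and use hormone-treated lysate for the control IgG. Divide each background-subtracted partner signal by the precipitated repressor signal, and confirm that the ligase responds as expected.

The evidence for this drug effect is thin, and how often it occurs is unknown, but the four arms will show whether it applies to you. Until then, record only that adaptor binding was undetected in proteasome-inhibited cells.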